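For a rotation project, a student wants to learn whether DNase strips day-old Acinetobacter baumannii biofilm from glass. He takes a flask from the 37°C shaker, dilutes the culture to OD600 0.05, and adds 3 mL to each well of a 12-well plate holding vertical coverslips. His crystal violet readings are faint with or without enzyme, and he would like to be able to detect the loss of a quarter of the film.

Losing a quarter of a faint signal produces a change easily hidden by noise, so he needs a heavier film. Film mass depends on how the inoculum was grown, which dilution to a fixed OD does not reset. Static starters produce much more than shaken ones.

Hence he should leave his starter unshaken for about 24 hours at 37°C, mix it at harvest, and dilute it directly to 0.05 for all wells. Running at least three independent starters under each condition first will show how much his strain gains.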